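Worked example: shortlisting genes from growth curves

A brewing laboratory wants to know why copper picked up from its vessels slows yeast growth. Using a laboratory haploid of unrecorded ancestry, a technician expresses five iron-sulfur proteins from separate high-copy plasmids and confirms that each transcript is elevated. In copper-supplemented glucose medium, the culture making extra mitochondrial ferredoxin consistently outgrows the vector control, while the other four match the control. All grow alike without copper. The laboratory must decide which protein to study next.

The straightforward reading is correct, and ferredoxin should go forward. Ancestry becomes a concern when a screen is blank even for a likely target. Yeast with an intact Hap1 regulator may gain nothing from added ferredoxin, perhaps owing to reserve capacity, and yeast lacking antioxidant defenses may gain nothing or be harmed. Such a screen is worth repeating in a mildly impaired background such as BY4741. Here, however, ferredoxin already protects. Whatever its genotype, this host can display the effect, and there is no reason to rebuild the screen.

Complete the analysis in the ordinary way. Take ln(2) divided by doubling time for each culture, subtract the control value, and tabulate the difference both as it stands and per fold of overexpression. Record the other four proteins as giving no protection under these conditions.

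To establish damage, label cells with iron-55, wash, and incubate with or without copper. Immunoprecipitate ferredoxin and count the retained label, allowing for protein recovery. Copper-dependent iron loss distinguishes a target from a protein that merely assists one.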